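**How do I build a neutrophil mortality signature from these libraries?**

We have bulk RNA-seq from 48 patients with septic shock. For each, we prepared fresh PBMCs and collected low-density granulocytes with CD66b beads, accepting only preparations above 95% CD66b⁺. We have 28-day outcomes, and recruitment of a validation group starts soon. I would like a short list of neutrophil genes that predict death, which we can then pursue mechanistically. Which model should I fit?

**Best answer**

Most people would start with penalized regression on the counts, but that could hand you monocyte genes. In sepsis, CD66b beads can recover CD66b-low CD14⁺CD15⁻ monocytic cells along with CD66b-high CD14⁻CD15⁺ granulocytes. Both count toward your 95%.

Establish composition before modeling. For every new patient, stain before and after selection for viability, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR. Plot CD66b against CD14 on live singlets, using fluorescence-minus-one controls and a scatter gate that includes monocytes. Record the monocytic fraction, then ask whether each candidate still predicts death after adjustment for it. Even a small fraction matters, since monocytes generally yield more RNA than mature neutrophils.

In the existing libraries, inspect VCAN and CSF1R. They can warn of monocytic RNA, but cannot replace the missing cell counts. Describe those samples as CD66b⁺ cells enriched from PBMCs that may contain both lineages.

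Evidence on how often this happens is thin, so rely on your own staining. Before starting mechanistic work, confirm your candidates in sorted CD66b-high CD14⁻ cells.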